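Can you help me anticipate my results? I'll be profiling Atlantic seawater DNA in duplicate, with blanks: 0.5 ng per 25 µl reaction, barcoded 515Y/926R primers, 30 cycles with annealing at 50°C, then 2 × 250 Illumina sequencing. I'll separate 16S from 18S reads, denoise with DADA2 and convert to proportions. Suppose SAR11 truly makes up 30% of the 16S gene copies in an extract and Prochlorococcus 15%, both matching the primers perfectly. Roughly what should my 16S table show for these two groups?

The key detail is that both groups match the primers perfectly. Primer mismatches are the main cause of severe, taxon-specific distortion in amplicon profiles, and 515Y/926R covers the other abundant marine prokaryotes well too, so little should be missing from your denominator.

Thirty cycles could still compound differences in efficiency, but a large distortion would need a consistent reason for these templates to copy better or worse than their neighbours. Their amplicons are similar in length, about 410 bases with primers, and neither has extreme GC content in this region. Annealing at 50°C is permissive, and 0.5 ng of seawater DNA supplies very roughly a hundred thousand 16S copies, so chance effects in early cycles are negligible for groups this abundant. What remains should shift their shares modestly, without changing the overall picture. The 2 × 250 reads overlap comfortably for 16S, and removing the longer 18S sequences keeps them out of your proportions.

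Your table should therefore show SAR11 at about 30% and Prochlorococcus at about 15%, close to a two-to-one ratio. As a rough allowance, 25–35% and 12–18% would be unsurprising, with duplicates agreeing within a few percentage points and blanks yielding few reads. DADA2 will split each group into several sequence variants, especially SAR11, so sum those before comparing them with the expected shares of gene copies.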